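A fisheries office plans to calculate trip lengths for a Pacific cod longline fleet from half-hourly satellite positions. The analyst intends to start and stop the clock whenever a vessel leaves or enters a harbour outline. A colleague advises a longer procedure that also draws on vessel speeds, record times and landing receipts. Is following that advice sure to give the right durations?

Outlines alone miss some port calls, and each miss joins two trips, which can more than double the apparent duration. Among North Pacific pollock vessels reporting half-hourly, about one trip in eight can lack an in-port record at one end.

Does the longer procedure work? For pollock, yes: fleet-wide durations generally match observer records. It has not been compared with outlines alone, however, and is not guaranteed for cod. Trips under about 12 hours appear biased, and brief stops or gaps over four hours can still conceal calls.

First test the outlines against observer-timed cod landings. Keep them if they catch nearly every call and durations agree within an hour, allowing for travel to the dock.

Otherwise, correct any misplaced zones, seek more frequent positions for brief stops, and treat long silences as follows. Infer calls from distance to port, speed and time between records, with thresholds tuned for each port. Supply missing end ports from date-checked receipts. Finally, add travel time between zone edge and dock, and check the resulting durations against the observers' times.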